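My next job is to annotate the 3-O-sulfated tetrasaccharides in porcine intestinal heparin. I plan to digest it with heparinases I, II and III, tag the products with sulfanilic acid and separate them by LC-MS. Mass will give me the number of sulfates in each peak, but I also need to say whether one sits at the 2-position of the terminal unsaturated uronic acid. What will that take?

The usual test reads survival in Δ4,5-glycuronidase as 2-O-sulfation, but in sulfanilic-tagged bovine mucosal digests, these tetrasaccharides often survive with a free 2-OH. Whether porcine material does likewise is unsettled, so I'll start with Δ4,5 2-O-sulfatase: 20 milliunits, pH 7.0, 24 hours at room temperature. I'll compare treated and untreated digest by LC-MS, checking that a known substrate such as ΔIs-IIsglu converts. I will annotate a peak as 2-O-sulfated only when it shrinks and a product 80 Da lighter grows.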